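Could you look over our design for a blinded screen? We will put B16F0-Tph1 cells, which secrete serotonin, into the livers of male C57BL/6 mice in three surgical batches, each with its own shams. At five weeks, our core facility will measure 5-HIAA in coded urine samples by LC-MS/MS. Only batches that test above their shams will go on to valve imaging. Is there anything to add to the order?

In this model, the right heart valves can roughly double in volume while urinary 5-HIAA barely moves, so even an accurate mass spectrometer could lead you to drop a good batch.

Add serotonin and creatinine to the order, and submit 24-hour collections. After decoding, compare log(serotonin/creatinine) between tumor mice and shams from the same batch. Labs have had mixed results, so see which marker separates about seven mice per group before fixing your rule. A clear, repeatable 5-HIAA rise is usable. If only serotonin rises, select batches on that and report both.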